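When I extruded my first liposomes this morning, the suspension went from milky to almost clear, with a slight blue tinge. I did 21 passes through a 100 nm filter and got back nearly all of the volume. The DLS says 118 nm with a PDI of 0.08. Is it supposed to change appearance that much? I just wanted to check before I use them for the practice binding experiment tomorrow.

Yes, that's exactly what should happen. The starting suspension is milky because it contains large, multilayered vesicles that scatter light strongly. Vesicles of around 100 nm scatter much less, and they scatter blue light more than red, which gives you the tinge.

Your numbers are good too. It's normal to come out slightly above the pore size, and a PDI of 0.08 means a narrow distribution. With nearly all the volume recovered, you can use the starting lipid concentration as a reasonable estimate for a practice experiment.

Keep them at 4 °C overnight, protected from light if they contain a fluorescent lipid, and under nitrogen or argon if you have it. Don't freeze them, as that will spoil the size distribution. They should keep for several days.

Tomorrow, let them come to the assay temperature and mix gently. Use a buffer with about the same osmolarity as the one you made them in, so they don't swell or shrink, and leave out detergent. If you're calculating an affinity, remember that only about half of the lipid faces outward where your protein can reach it. Include a sample of protein without liposomes, especially in a pelleting assay, where aggregation can look like binding. If they look the same in the morning, go ahead and use them.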